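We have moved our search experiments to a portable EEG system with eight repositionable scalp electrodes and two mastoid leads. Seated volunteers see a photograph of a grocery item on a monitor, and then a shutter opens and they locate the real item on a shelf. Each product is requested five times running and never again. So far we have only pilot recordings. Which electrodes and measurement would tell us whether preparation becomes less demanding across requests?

Best answer: Most people would cluster electrodes around Pz and score the late positive component (LPC), treating higher voltage as greater effort. That suits simple shapes. Product photographs can instead produce a frontocentral negative slow wave that fades with repetition. A parietal montage could miss it, or record its upward shift and persuade you that practice increases effort.

Include Fz, Cz and Pz, and spread the remaining electrodes to get a rough scalp distribution. Use the mastoid average as reference and a 200 ms pre-cue baseline. Before testing anything, combine all five requests and examine 475–700 ms. Positivity over centroparietal sites favours an LPC, while lasting negativity further forward favours the slow wave.

In the second case, calculate signed mean Cz voltage in that interval per person and request. Subtract the first request from the average of the others, and read a positive answer as a reduced negativity. Give the N2 (200–250 ms) and N400 (350–450 ms) their own scores, since novelty and familiarity also change.

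The slow-wave account rests on little evidence, so check your pilot waveforms and compare any effort claim with search times.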